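Can a measurement be repeated faithfully and still be wrong? Image a fluorescent voltage sensor across a whole cell, and you include light from internal compartments, probably acidic ones, that ignore the surface voltage. Imaging more cells won't remove that contribution. You have to select the outer membrane.

Or extract drugs from plasma into detergent with plenty of salt. A watery layer can hide under the extract, survive decanting and enlarge its measured volume in every tube. Both measurements draw their boundary around more than the thing they name.

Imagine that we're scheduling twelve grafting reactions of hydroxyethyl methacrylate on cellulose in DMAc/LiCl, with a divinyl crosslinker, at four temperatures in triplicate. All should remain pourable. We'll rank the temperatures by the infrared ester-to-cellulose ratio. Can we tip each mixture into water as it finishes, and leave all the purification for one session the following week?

That timetable draws our boundary around everything that precipitates, and so counts any insoluble by-product as product. Free crosslinked particles would be our internal compartments, or our hidden layer. All three replicates could agree on an inflated value. And whereas a liquid layer can be drawn off later, particles encased in cellulose are there to stay.

With the related monomer dimethylaminoethyl methacrylate, microgel about 30 µm across can inflate the ratio more than tenfold. For our monomer that's only a suspicion, so schedule a pilot. Before adding water, dilute half of it fivefold with DMAc/LiCl, spin at 1,450 × g for ten minutes and filter at 10–16 µm, checking by dark-field microscopy that no particles remain. Work up both halves. A cellulose-free polymer pellet and a lower ratio after separation would confirm the problem. In that case, book the centrifuge for every reaction day.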